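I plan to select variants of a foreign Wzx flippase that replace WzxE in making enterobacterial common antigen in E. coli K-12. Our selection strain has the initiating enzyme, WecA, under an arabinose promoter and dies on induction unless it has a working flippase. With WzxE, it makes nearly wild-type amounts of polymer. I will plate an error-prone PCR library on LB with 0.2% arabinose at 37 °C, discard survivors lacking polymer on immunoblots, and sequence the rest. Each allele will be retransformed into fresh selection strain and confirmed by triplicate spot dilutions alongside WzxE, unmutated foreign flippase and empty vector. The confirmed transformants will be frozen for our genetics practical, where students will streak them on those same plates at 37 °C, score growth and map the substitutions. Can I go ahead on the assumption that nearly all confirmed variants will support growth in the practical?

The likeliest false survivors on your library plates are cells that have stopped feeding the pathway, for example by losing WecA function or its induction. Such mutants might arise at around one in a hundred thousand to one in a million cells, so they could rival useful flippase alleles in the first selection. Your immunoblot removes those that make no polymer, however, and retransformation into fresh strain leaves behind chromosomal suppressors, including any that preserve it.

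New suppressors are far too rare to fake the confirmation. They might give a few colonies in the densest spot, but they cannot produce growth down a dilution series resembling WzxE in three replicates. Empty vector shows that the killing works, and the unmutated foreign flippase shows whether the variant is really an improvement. What remains is whether the practical asks more of a variant than this confirmation does. Some alleles may flip only just fast enough to keep the cell alive. They could fail at another temperature, at stronger induction or with WecA under native control, since the amount of polymer made with WzxE says little about how much margin a slow flippase has.

None of those changes applies here. Your students will streak the confirmed transformants themselves on LB with 0.2% arabinose at 37 °C, and they will score growth, the very property you tested. A streak runs from a heavy inoculum down to single cells, much as your dilution series does. Freezing and reviving the clones should leave that phenotype intact, and mapping the substitutions does not require any variant to be as efficient as WzxE.

You can therefore go ahead as planned and expect nearly all the confirmed variants to support growth in the practical.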